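Can a difference be statistically convincing and still be misnamed? Disease genes occupy unusual positions in interaction networks, but partly because they cluster in functions with unusual positions of their own. Comparison with random genes credits all of this to disease.

Similarly, brain-image smoothing that stops at tissue boundaries can beat ordinary smoothing simply because it averages fewer points, if the score penalises averaging. Both comparisons reward an accompanying trait, and extra data would leave that bias intact.

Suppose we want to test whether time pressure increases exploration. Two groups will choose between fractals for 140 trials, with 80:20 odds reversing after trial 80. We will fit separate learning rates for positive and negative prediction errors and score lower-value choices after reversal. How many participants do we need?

Here the accompanying trait is habit, corresponding to gene function or lighter smoothing. If time pressure strengthens it, a large sample could confidently report exploration that never increased.

The lower-valued fractal after reversal is usually the old favourite, and habit can sustain that choice dozens of trials after values adjust. Neither two learning rates nor a later window removes the overlap.

Choose the sample size for telling the explanations apart. Add a gradually fading trace of past choices to the model, estimating its decay. On this schedule, simulate groups differing only in habit, then only in randomness, and run the full analysis at several sample sizes. Recruit enough to distinguish them reliably. If no feasible number does, redesign the task or report a "lower-value choice rate" with both interpretations.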